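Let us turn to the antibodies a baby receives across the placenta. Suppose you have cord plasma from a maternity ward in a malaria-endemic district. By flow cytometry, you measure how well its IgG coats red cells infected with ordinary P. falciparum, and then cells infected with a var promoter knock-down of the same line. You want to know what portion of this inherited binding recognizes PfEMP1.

Your knock-down probably still carries some PfEMP1, enough to explain roughly half its binding, so plain subtraction undercounts. Use a matched SBP1 knockout, which blocks PfEMP1 trafficking, or shave the knock-down with trypsin at 10 µg/mL for 15 minutes at 37 °C. Remember that dose. It cuts most PfEMP1 variants and reportedly spares RIFINs, while 1 mg/mL cuts both. After background correction, call this baseline T and the parental signal P. Your answer is (P − T)/P. The evidence is slim, so titrate to a plateau and confirm RIFIN survival by blot.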